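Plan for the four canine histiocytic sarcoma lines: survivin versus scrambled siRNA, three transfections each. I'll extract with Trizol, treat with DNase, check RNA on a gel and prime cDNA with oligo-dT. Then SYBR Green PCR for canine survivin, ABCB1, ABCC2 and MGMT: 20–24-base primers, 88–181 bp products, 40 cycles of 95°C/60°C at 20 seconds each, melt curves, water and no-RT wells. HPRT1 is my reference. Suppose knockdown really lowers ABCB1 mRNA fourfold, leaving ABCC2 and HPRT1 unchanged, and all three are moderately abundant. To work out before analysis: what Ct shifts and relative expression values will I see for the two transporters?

At near-100% efficiency, fourfold less ABCB1 means two extra cycles, with ABCC2 and HPRT1 unmoved.

SYBR Green would also count product from a related transporter, which could shrink that shift. However, both primers would have to bind the wrong transcript well at 60°C and yield enough product to rival a moderately abundant target. That is unlikely with gene-specific 20–24-mers, and a substantial second product would usually show in the melt curves. The water and no-RT wells cover contamination and genomic DNA.

The straightforward prediction holds. Relative to scrambled siRNA, expect ABCB1 ΔΔCt ≈ +2 and expression ≈ 0.25, and ABCC2 ΔΔCt ≈ 0 and expression ≈ 1.0, with scatter of roughly a few tenths of a cycle.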